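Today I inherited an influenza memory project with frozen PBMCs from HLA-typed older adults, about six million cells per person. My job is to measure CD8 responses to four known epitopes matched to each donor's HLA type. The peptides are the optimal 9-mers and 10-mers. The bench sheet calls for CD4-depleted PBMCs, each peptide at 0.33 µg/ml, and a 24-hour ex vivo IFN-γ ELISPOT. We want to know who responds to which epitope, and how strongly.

A hurried screen at 0.33 µg/ml could label real CD8 responders as negative if the peptides were 18-mers. CD8 responses to peptides that long weaken below about 3 µg/ml and can disappear at a tenth of that. With such a library I would give the CD8 wells 3.3 µg/ml and reserve the low dose for CD4 wells.

My peptides, however, are optimal 9-mers and 10-mers. They fit HLA class I without trimming and generally stay active at low concentrations, so that reason for raising the dose is absent.

Am I wasting cells? If I needed both subsets, depleting two halves would discard half of each, and I would do better to plate both fractions of one anti-CD8 separation, leaving the CD8 cells on their beads. But this project asks only about CD8 cells, and CD4 depletion of the whole sample already keeps them. The bench sheet stands, and I will work through it as follows.

1. I will thaw the PBMCs and record the viable count before separation.
2. I will deplete the whole sample with anti-CD4 beads, keep the unbound cells, and check a small portion by flow cytometry.
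3. I will resuspend the cells in 1 ml of medium per five million starting PBMCs. Six million gives 1.2 ml, or twelve wells of 100 µl.
4. I will assign duplicate wells to each of the four peptides at a final 0.33 µg/ml, to a matched DMSO control, and to a PHA positive control.
5. I will incubate for 24 hours, develop the plate, and count the spots.
6. I will subtract the mean background, apply our usual positivity rule, and report spots per 500,000 starting PBMCs.

If the controls behave and a peptide gives nothing above background, I will record no detectable response to that epitope.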